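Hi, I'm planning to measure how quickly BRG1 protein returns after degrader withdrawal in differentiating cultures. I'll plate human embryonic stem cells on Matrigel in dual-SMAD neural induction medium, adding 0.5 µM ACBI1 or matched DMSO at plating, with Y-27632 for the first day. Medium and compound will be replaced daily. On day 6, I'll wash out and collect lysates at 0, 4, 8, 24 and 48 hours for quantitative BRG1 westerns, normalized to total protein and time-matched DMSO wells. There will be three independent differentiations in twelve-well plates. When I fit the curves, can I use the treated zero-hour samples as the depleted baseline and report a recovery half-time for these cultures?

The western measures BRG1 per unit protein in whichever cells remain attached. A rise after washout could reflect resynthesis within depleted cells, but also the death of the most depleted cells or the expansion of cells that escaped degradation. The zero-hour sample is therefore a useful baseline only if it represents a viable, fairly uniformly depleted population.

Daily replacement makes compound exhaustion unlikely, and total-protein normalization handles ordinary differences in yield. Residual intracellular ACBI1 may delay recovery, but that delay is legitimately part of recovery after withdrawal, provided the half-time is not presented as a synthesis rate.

Could outgrowth realistically pass for recovery on this schedule? A large population that escaped degradation would leave a strong band at zero hours, so the planned blot already tests for it. If that band is faint, such cells are scarce, and with cell cycles on the order of a day they could add little by 4 or 8 hours and only about double their small contribution by 24. That would not mimic a substantial return toward the DMSO level.

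Whether six days of treatment alters cell identity is a separate question. The timing of depletion relative to induction would matter for a claim about BRG1's role in choosing a fate. This measurement concerns protein returning in the cultures as treated, and needs depletion at the moment of washout, which the zero-hour lysates document directly.

The series can go ahead unchanged. Normalize to total protein and time-matched DMSO, start each fit from the measured treated zero-hour value, and report the apparent recovery half-time after day 6 withdrawal across the three differentiations.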